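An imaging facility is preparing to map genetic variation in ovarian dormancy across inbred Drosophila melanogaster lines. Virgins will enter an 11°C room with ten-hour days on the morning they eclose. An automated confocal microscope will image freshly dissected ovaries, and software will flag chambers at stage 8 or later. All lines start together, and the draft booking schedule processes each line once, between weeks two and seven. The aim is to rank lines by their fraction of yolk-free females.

Question 1. Will this schedule give a fair ranking?

It will not, because it confounds genotype with time in the cold. Around half of females can have yolk during weeks one and two, far fewer near week three, and around half again from week six, with no warming. Identical lines booked on different dates could differ by tens of percentage points. Automated imaging records that same biological swing.

Question 2. What should replace it?

Stagger the starting dates so that every line can be imaged after 0, 1, 2, 3, 4, 6 and 9 weeks, with at least four independent vials of about ten females each time. Plot the fraction with any flagged chamber, and treat each line's minimum and late rebound as separate traits.

Question 3. What if capacity allows only one session for most lines?

Image them all after three weeks of cold, and call the trait yolk incidence at three weeks. Evidence for that timing is narrow, so run full curves on a subset, including apparently weak responders, whose deepest arrest may fall elsewhere.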